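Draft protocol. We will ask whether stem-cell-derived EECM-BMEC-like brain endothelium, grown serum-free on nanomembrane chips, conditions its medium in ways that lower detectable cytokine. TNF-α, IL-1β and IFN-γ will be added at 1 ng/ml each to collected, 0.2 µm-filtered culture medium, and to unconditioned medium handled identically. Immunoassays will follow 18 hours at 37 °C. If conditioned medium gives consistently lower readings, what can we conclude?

Comments. Spontaneous decay comes to mind first, but the unconditioned control accounts for it.

A long incubation at this dose also resembles experiments in which toxicity imitates a specific effect. A protein fragment used to block axon regrowth, for instance, can exaggerate its effect by gradually killing the neurons. These endothelial monolayers are certainly vulnerable, losing cells overnight at 50 to 100 pg/ml each, when about 10 pg/ml activates them.

But injury needs cells to be exposed, and your cytokines enter medium that has already been collected and filtered. There is no reason to lower the dose. Lower readings would mean that conditioning reduces detectable cytokine, whether through degradation, binding or assay interference.

1. Add 1 ng/ml of each cytokine to both media.
2. Incubate them together for 18 hours.
3. Report each reading relative to its unconditioned control.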